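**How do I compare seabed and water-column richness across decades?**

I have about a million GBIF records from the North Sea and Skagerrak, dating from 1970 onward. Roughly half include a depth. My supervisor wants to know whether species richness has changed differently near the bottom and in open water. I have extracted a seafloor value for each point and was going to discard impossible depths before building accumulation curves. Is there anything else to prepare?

**Best answer:** Find out what "impossible" costs you first. Deleting everything beneath its pixel can remove around half of your records with depths, chiefly on the shelf, and leave only a few percent of the remainder benthic. Slight mismatches can reject valid bottom samples, and losses that differ by decade could create a trend.

Give each of these tests its own reported count:

1. Exclude depths over 500 m positioned on the shallow side of the 500 m contour. This gross check should catch a fraction of a percent, but misses errors within zones.
2. Subtract seafloor depth from sample depth, both positive downward, to get d. Choose a tolerance t from the stated depth accuracy. Values within ±t are benthic, those below −t are planktonic, and those above t stay in your file without a habitat label.

Experience elsewhere is mixed, so try a random subset first. Then tabulate failures by decade, source and station, and redraw your curves at several tolerances. For total richness, also keep depthless records, flagged and zoned by position.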